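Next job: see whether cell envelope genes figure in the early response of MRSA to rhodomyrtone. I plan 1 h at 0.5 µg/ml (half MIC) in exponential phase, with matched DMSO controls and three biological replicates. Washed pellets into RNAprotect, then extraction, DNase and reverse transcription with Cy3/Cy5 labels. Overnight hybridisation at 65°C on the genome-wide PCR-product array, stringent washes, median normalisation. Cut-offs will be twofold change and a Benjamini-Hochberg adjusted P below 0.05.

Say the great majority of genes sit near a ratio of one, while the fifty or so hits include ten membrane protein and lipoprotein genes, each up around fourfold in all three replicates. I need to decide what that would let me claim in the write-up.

I could claim that cell envelope genes are part of the early response: ten membrane protein and lipoprotein transcripts rise about fourfold after 1 h at half MIC.

Could the array have produced that? Median normalisation is sound when so few genes move, and gene-specific dye bias is usually well short of fourfold. Stringent washes largely confine cross-hybridisation to close paralogues, which might blur which family member responded but would not invent the response. Matched DMSO controls cover the solvent, and all three cultures agree.

I'll list the ten with fold changes and adjusted P values, describing them as upregulated by exposure, without implying that they are rhodomyrtone's targets.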